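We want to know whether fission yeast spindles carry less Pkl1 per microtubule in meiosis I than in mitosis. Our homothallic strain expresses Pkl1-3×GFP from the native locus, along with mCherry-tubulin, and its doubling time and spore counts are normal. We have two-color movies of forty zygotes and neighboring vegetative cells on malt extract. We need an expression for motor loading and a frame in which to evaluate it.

The motor being counted carries the tag, and spore counts barely test its function. Fluorescence reports whatever spindle that fusion builds. In meiosis I, expect partial Pkl1 failure, with a short, prolonged metaphase spindle and anaphase protrusions. Those frames therefore mix division type with tag damage.

It follows that usable frames must match an untagged control. Compare phases in meiosis I and in mitosis on rich and mating media. If assembly matches, sum-project one minute before the plateau and calculate loading = integrated GFP / integrated tubulin, using background-subtracted line scans. Native loading may still differ.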